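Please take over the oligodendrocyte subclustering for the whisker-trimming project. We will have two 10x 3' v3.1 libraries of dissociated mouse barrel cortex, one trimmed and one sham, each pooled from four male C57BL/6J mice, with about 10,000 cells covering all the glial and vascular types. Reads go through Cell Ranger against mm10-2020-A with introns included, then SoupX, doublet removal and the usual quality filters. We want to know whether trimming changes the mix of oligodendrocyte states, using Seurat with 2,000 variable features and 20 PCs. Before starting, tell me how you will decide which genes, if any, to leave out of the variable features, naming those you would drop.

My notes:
Of about 10,000 cells, I might get 3,000 in the oligodendrocyte lineage. With 2,000 scaled features, noise alone gives components carrying roughly three genes' worth of variance. One odd gene will therefore barely matter, but five or ten moving together could claim one of my 20 PCs. I need to look for correlated technical blocks, especially since library and treatment are the same variable here.

Xist and the Y genes need no action because every mouse is male. Cell cycle genes form a large block, but dividing precursors are a state that trimming could change, so they stay. Myelin transcripts will be in the soup, yet what survives SoupX should be small beside real expression, and I need Plp1 and Mbp to follow maturation.

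The reference is more troublesome. In mm10-2020-A, Gm42418 and AY036118 collect ribosomal RNA reads, which can reach several percent of counts, vary between preparations and pass a mitochondrial filter. Gm26917 and Lars2 can follow them, as can Cmss1 and Cdk8 with introns counted. That is enough to split similar mature oligodendrocytes by library and imitate a trimming effect.

Dissociation can move dozens of genes together, so it also clears my threshold. Trimming might alter immediate early genes too, but with one preparation per arm I couldn't separate that from a few extra minutes of digestion. Removing them from the features still leaves their counts available to inspect.

I'll drop Gm42418, AY036118, Gm26917, Lars2, Cmss1 and Cdk8, along with Fos, Fosb, Jun, Junb, Jund, Egr1, Atf3, Ier2, Dusp1, Zfp36, Hspa1a, Hspa1b and Dnajb1, and the thirteen mt- genes, which track damage together. Then I'll refill to 2,000. I'm fairly confident this spares the real states. My one check will be whether any cluster skewed toward one library also stands out for those excluded genes, and I'll report shifts in proportions as descriptive, since two pools give no estimate of variation between mice.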